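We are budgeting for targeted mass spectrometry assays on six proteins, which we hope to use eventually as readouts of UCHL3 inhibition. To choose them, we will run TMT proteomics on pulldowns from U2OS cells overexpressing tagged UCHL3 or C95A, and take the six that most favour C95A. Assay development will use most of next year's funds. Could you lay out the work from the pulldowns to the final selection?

Pulldowns with inactive UCHL3 can lack a protein that the active enzyme both binds and deubiquitylates in vitro. Ku80 behaves this way with overexpressed baits in U2OS cells, coming down with wild type but not detectably with C95A. Your ranking would exclude it before assay development began, so the selection rule is the main thing to change.

1. Add tag-only channels, and run replicates of tag, wild type and C95A together. The tag supplies the background against which wild-type partners become visible.

2. Analyse wild type versus tag and C95A versus tag separately. Begin with a twofold cutoff and a 5% false discovery rate.

3. Carry forward hits from either analysis. Do not demote a protein because C95A loses it. Retained ubiquitin might obstruct Ku80 binding, or the mutation might disturb a contact surface or local fold. Neither cause is established, and the rule holds for both.

4. For a partner of special interest, blot small pulldowns of all three constructs, matching recovery of the two baits. Use wild type for that partner if the mutant loses it, and both if the mutant recovers at least as much. If neither exceeds the tag, move to another partner. This check reveals neither the cause of a loss nor the behaviour of other proteins.

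5. Test catalysis, because even UCHL3 fragments without a complete active site bind Ku80. Treat cells expressing GFP-Ku80 with 500 μM phleomycin for 1 hour, capture the protein on beads, wash in high salt and divide equally. Add 1.53 μg of GST-UCHL3 or GST alone in 41 μl, incubate at 30 °C for 20 minutes, and blot for ubiquitin loss. Adapt the stimulus and reaction for other candidates.

6. Check whether each promising candidate's ubiquitylation responds to UCHL3 inhibition in cells. Your readouts depend on that, and cellular deubiquitylation is not established even for Ku80.

Commission assays for up to six proteins that pass these functional tests, whichever bait found them.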